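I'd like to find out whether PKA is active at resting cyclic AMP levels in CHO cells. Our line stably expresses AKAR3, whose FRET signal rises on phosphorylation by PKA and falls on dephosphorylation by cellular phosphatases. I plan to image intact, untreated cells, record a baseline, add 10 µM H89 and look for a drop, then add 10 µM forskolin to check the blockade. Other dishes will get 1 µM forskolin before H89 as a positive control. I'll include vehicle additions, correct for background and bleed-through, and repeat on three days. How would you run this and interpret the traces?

If this misled me despite good controls, I imagine it would be through a flat H89 trace in cells whose PKA was active. Could phosphatases hide that activity? The phosphorylated fraction is roughly k/(k + p), where k and p are the kinase and phosphatase rate constants. Balanced fluxes simply define the baseline, and blocking PKA breaks that balance, so the signal falls. If I can resolve roughly 5% of the reporter's range, concealment needs p to exceed k about twentyfold. That could hide a trickle of activity, but one that keeps very little of this substrate phosphorylated. A strong response to 1 µM forskolin would show that PKA can readily outrun the phosphatases.

I also wonder about H89 inhibiting other kinases or shifting fluorescence directly. AKAR3's preference for PKA makes the former a modest concern, and I would check the latter with the nonphosphorylatable reporter if a drop were small or abrupt.

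I would run it as planned, recording about five minutes of stable baseline, allowing 10–15 minutes in H89, and then adding forskolin. I would express vehicle-corrected changes relative to the forskolin response. A gradual drop with effective blockade indicates resting PKA activity, as does an undershoot below baseline in the forskolin-first dishes. A flat trace, with forskolin blocked and the positive control rising and reversing, means there is no appreciable resting PKA activity against the cell's phosphatases, within the reporter's detection limit. If H89 fails to reverse the positive control, I can't interpret a flat trace.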